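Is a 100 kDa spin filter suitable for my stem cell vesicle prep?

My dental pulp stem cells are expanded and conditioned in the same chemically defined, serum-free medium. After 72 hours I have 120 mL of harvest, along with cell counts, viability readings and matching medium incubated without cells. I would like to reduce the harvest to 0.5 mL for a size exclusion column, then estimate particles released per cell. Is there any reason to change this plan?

Your plan is fine. These filters cause trouble when serum is passed through them and the filtrate is fed to cells. The membrane withholds most protein, including growth factors, so growth can slow while viability looks normal. Your cultures use a complete serum-free medium throughout, and the filter only meets it after harvest. It cannot deprive the cells of anything, so proceed in the ordinary way.

1. Spin the harvest at 300 × g for 10 minutes to remove cells. Transfer the supernatant and spin at 2,000 × g for 20 minutes to remove debris.
2. Rinse the filter units with particle-free PBS.
3. Load the clarified medium and centrifuge at 4°C within the manufacturer's speed limit. Top up as needed, and do not let the membrane dry.
4. Keep the retained liquid, which holds the vesicles. Rinse the membrane gently with a little PBS and pool the rinse with it, aiming for 0.5 mL altogether.
5. Load the equilibrated column and collect the early vesicle fractions specified by its supplier.
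6. Take an equal volume of your cell-free medium through exactly the same steps. Defined supplements can still contribute particles.
7. Measure both preparations with the same instrument settings. Multiply each concentration by its dilution factor and pooled fraction volume to obtain total particles.
8. Subtract the blank total from the conditioned total, then divide by the harvest cell count. Report this as particles recovered per cell over 72 hours. The ratio of the two totals shows how far your preparation rises above background.

Some vesicles will be lost on the membrane and column, and particle counters also detect aggregates. Keep the devices and handling consistent between batches, repeat with independent cultures, and check vesicle markers before describing all the counted particles as vesicles.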